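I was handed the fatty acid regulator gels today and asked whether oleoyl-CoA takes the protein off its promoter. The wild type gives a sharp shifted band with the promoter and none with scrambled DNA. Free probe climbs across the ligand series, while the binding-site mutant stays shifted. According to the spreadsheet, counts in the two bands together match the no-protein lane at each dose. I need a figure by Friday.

Where could the extra free probe be coming from? If some DNA were precipitating with protein, a ligand could free it just by improving solubility, and the mutant wouldn't tell me. But that requires probe outside the two bands, and mine already hold the full input, even without ligand. The gain therefore comes from the specific complex, and the ordinary reading stands. I'll calculate fraction bound as 1 − free/input, plot it against oleoyl-CoA concentration for both proteins, and report ligand-dependent release.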